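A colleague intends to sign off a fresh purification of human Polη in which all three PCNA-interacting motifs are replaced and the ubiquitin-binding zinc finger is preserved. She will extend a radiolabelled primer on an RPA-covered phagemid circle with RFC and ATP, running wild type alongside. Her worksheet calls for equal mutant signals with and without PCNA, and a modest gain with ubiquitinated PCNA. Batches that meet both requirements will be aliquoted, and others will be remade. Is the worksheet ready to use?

The zinc finger has no PCNA-interacting motif left to work with, and it needs at least one to give net stimulation. In this assay, the mutant extends less with either clamp than with none, so a good batch would fail both requirements.

She should first confirm that wild type is stimulated, then compare the mutant's clamp lanes with its own clearly measurable no-clamp lane. She should check basal activity against a reference batch. Rewrite the worksheet so that normal basal activity with two decreases passes this test, with identity and purity checked separately.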